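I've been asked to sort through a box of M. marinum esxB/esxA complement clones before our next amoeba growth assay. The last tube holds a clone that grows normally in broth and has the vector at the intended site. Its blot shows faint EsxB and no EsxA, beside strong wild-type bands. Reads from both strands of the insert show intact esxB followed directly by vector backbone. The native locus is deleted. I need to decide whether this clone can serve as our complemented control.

My first inclination is to reject it, but is the empty lane misleading me? That can happen when a clone carries both genes intact and makes too little EsxA to see. Small amounts appear sufficient for growth in amoebae, so I would keep such a clone and provisionally expect it to behave like wild type.

Here, though, the insert runs straight from esxB into the backbone, and the native copy is gone. There is no esxA gene to supply even a trace of protein. The faint EsxB offers no reassurance, since it supports EsxA production only when both genes are there to be coexpressed. The blank lane means just what it seems to mean, and I would expect growth to remain impaired.

I'll mark the tube as an incomplete construct and leave it out. Longer exposures would not change that decision. From the remaining tubes I'll choose two or three clones with complete, correct inserts, proper integration, a deleted native locus, and normal broth growth, then run them beside wild type and the mutant as usual.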